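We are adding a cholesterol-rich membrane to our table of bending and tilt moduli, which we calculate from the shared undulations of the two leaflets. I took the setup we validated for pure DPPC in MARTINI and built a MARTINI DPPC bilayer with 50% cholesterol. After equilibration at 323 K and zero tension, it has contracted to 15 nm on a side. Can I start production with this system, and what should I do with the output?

Rejecting this box because it contracted would waste computing time. A borrowed setup fails when too few wavevectors lie below qd, where the leaflets decouple. That can happen on switching DPPC to CHARMM36, which lowers qd. You have stayed in MARTINI, where 50% cholesterol roughly doubles it from 1.1 nm⁻¹, so go ahead.

With L = 15 nm and integer indices, q = (2π/L)√(i² + j²) begins at 0.42, 0.59, 0.84 and 0.94 nm⁻¹. Your cutoff of 0.9qd should be around 2 nm⁻¹, admitting about a dozen magnitudes when you need only four.

Fourier transform each leaflet's phosphate-bead surface and average the product to get C = Re⟨h₊h₋*⟩. Then perform the usual fit,

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴],

with bending modulus κ, tilt modulus κθ and qd all adjustable. The doubling is approximate, so let the fitted qd set your final range. For the table's error bars, compare modes of equal magnitude and see how much the moduli move when you narrow that range.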